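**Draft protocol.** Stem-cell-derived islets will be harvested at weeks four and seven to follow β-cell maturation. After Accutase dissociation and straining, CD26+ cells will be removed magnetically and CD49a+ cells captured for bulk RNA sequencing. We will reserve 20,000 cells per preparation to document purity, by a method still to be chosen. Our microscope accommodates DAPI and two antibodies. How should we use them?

**Comments.** The draft pools everything bearing a marker and names the pool after one cell type. Once cells are lysed, any other lineage sharing that marker becomes indistinguishable. This is why blots of mouse heart for the "nerve" protein PGP9.5 mostly measure muscle. Here, a changing share of co-captured cells could pass for β-cell maturation.

After this sort, δ cells can remain with β cells, making up around a sixth of the fraction. Experience differs between labs, so measure it at both ages. Using the second channel for glucagon or SLC18A1 would leave them unidentified. Please add these steps:

1. Plate sparsely and stain for C-peptide and somatostatin, with DAPI.
2. Score several hundred cells as C-peptide-only, somatostatin-only, double-positive or double-negative, and divide by total nuclei.
3. Compare δ fractions between ages, including them as a covariate if replication allows.
4. Co-stain the product of any important maturation gene with each hormone before attributing it to β cells.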